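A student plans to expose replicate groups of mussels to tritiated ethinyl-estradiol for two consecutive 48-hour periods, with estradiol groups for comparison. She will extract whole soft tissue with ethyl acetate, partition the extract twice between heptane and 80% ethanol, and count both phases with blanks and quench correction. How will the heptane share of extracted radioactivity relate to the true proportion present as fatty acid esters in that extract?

Let's suppose that the heptane share came out wrong despite good blanks and quench correction. Those controls check the counting but cannot tell us which molecules entered each phase, so we work back to the partition.

Could free ethinyl-estradiol enter the heptane and pass for ester? It is somewhat more lipophilic than estradiol, but it retains both hydroxyl groups. Heptane offers them no hydrogen bonding, whereas 80% ethanol dissolves the steroid well. The ethinyl group would have to shift the partition many times over to put a large share in heptane. We would roughly expect a few percent or less, even with some mussel lipid present. That matters only if the true ester share is itself a few percent.

Could esters stay in the ethanol? A long fatty acyl chain masks one hydroxyl and adds sixteen or more carbons, strongly favouring heptane for either steroid. That change far outweighs the two carbons distinguishing the parents, and partitioning twice improves the separation.

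Could another labelled product imitate an ester? Sulfates and hydroxylated metabolites are more polar, so any that are extracted should stay in the ethanol and be correctly counted as non-ester. Anything left in the tissue falls outside the question, since our denominator is the extract. We have no good reason to expect a major nonpolar product other than esters.

We should therefore expect the heptane share to approximate the true esterified proportion of extracted label for both steroids, roughly within a few percentage points. A much lower share for ethinyl-estradiol would be credible, since its ethinyl group hinders acylation at the 17-hydroxyl. If that share is very small, partitioning the free tracer in blank mussel extract will establish the carryover floor, but the method is sound as planned.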